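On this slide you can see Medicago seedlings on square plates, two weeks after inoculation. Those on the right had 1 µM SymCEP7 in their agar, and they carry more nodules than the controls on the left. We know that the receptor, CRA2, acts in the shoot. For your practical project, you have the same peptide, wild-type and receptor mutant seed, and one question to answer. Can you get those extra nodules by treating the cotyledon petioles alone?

Build a new dose curve, with water and every tenfold step from 1 pM to 1 µM, and make 10 nM your positive control. If you simply reuse the root concentration, expect fewer nodules than with water, and expect them later. Petioles give you promotion from 10 pM to 10 nM. By 100 nM it has vanished, so pipette carefully.

Why such a shift? Probably access. Most peptide given to a root stays outside the endodermis, and a droplet on the shoot avoids that obstacle. Why too much becomes inhibitory is still unknown.

Set out about 24 plants per dose on sloped, nitrogen-free agar, with the shoots clear of it. When they are four days old, place 10 µl on the cotyledon petioles. Restore that volume daily for five days, and let nothing run down.

Get the first drop on by the time you inoculate, because the susceptible stretch of root responds for only about 48 hours. A start one day later seems to give no boost. That evidence is slim, and you can check it by adding a late group. If you include root treatments, begin those at least 48 hours before inoculation, since the peptide takes about that long to reach the root vasculature.

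Count at 14 days, and earlier as well to catch any delay. Treat each dose as its own category and compare it with water, because a monotonic fit would hide the reversal. Use two-sided tests while mapping. When you repeat the experiment independently under these conditions, you may prespecify one-sided tests for more nodules at 10 nM or fewer at 1 µM.

If you see nothing, or a decrease, go lower before drawing conclusions. Then confirm that promotion disappears in the receptor mutant, and that 10 nM raises shoot miR2111 precursor expression after 48 hours only in the wild type.

Finally, remeasure the curve whenever you change peptide, hydroxylation pattern, species or growing conditions, and do not expect shoot dosing to reproduce local root effects.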